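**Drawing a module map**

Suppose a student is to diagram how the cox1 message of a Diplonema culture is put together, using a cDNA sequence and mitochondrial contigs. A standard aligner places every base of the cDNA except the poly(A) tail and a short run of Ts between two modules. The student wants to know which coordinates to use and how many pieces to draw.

Module counts become doubtful when a transcript stretch lacks a genomic match. Such a stretch may be a module end disguised by A-to-I and C-to-U editing, and it warrants a tolerant comparison with both neighbours' flanks. Here nothing is unexplained. The Ts represent uridines appended to the upstream module, the tail is also added after transcription, and everything else aligns. Ordinary alignment is therefore sufficient. The student should draw one module per aligned block at the reported coordinates, and mark the uridines and tail as additions to the RNA.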